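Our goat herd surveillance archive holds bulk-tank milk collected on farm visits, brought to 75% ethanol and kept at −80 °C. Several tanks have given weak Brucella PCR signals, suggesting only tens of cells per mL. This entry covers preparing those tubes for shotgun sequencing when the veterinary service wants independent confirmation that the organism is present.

Total extraction usually yields over 95% host reads and can miss so scarce a target. Remove goat DNA first. Ethanol-stored bacteria can retain enough DNA through selective host lysis and nuclease treatment to be detected at these levels.

1. Pilot split samples with and without depletion, including unspiked milk and milk spiked before preservation. Evidence for ethanol tolerance covers only one species and one kit, and partial losses are possible.
2. Thaw and mix 4 mL, which contains 1 mL of milk.
3. Pellet at 16,000 × g, drain thoroughly to limit ethanol carryover, and resuspend in 200 µL of PBS.
4. Complete HostZERO depletion before bead beating (3 minutes, 50 Hz, precooled mill), so bacterial DNA stays enclosed during digestion.
5. Expect low yields. Below 2 ng/µL, use a fixed 50 µL for TruSeq Nano libraries.
6. Classify with Kraken2 and check hits with BLAST to catch misassignments.
7. Sequence blanks for each kit, because reagent DNA can resemble enriched Pseudomonadaceae or Rhizobiaceae.

Keep depletion if Brucella reads per million rise and clearly exceed background.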